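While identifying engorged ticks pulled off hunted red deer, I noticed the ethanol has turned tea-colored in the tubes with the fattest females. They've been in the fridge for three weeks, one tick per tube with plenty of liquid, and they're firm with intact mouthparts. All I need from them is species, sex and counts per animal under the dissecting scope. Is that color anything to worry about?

No, that's normal. Pigments from the blood meal leach into the ethanol, and the fattest females release the most. Firm ticks with intact mouthparts are fine for species, sex and counts.

Engorged females also dilute the ethanol, so if you're keeping them much longer, replace the dark liquid with fresh 70 to 80%, keeping each deer ID with its tube. Only softening or a rotten smell would suggest poor preservation.

Under the scope, blot them briefly to cut glare, or submerge them in clean ethanol, and rely on the scutum, mouthparts and coxal spurs, since engorgement distorts the rest. Check each female's underside before you tally, because small Ixodes males often stay attached in mating and are easily missed.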